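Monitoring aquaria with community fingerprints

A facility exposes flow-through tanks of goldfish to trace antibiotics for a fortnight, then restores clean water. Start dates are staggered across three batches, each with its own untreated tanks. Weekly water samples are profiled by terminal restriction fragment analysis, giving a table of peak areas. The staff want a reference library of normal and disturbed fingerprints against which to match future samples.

The customary choice is to file everything collected after the first dose as disturbed. This borrows the persistence of host microbiomes, which water need not share. Its shift can fade within a week of washout while skin remains altered, and may take two weeks to emerge at low doses. The disturbed library would then contain normal fingerprints, inviting false alarms.

Assign each date on its own evidence. Convert peaks to relative areas and calculate Bray–Curtis dissimilarities. Compare treated tanks with controls from the same batch and day, since untreated water also drifts. Run PERMANOVA, permuting whole tanks within batches, and ask whether treated-to-control distances exceed those among controls and those seen before dosing.

Start with the final exposure day, and file it as disturbed if divergence is confirmed. File water from a week or more into washout as showing no detectable disturbance unless excess divergence remains. Omit ambiguous dates, and store dosing history separately.

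These timings rest on limited evidence, so establish them for each facility. A normal fingerprint does not demonstrate recovered fish.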